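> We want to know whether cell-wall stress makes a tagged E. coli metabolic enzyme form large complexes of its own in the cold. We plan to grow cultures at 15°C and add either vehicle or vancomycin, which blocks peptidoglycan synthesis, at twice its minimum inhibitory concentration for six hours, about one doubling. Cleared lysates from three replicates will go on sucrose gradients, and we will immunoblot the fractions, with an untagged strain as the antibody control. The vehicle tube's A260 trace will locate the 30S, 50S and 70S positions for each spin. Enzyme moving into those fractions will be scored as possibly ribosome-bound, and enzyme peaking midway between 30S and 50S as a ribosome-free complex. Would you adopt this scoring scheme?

Let's start with whether the treatment will do anything, since the outer membrane normally keeps vancomycin out of E. coli. Cold is known to increase its susceptibility, and you are dosing above the inhibitory concentration, so assuming that value applies at 15°C, I'd let that go. The untagged strain covers antibody cross-reaction, and a vehicle tube in each spin should locate the mature particles well enough.

But the scoring also needs the space between 30S and 50S to be empty of ribosomal material. That is a fair approximation in warm, unstressed cells, where assembly is quick and intermediates are scarce. Is it true at 15°C? From what is known of E. coli, large-subunit assembly is particularly cold-sensitive, and its precursors sediment at roughly 40S to 45S. That is just where you would call the enzyme ribosome-free.

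Would the vehicle comparison rescue us, given that both cultures are cold? Only if vancomycin leaves those particles unchanged. It doesn't target ribosomes, but six hours of inhibitory stress could indirectly stall assembly or produce partly degraded subunits, and the vehicle trace would never show that. Even with an unchanged precursor pool, stress could make the enzyme bind it. Either way, you could get a reproducible, treatment-specific 40S peak in all three replicates without any self-assembly. A 40S protein complex would also be well over a megadalton, so riding on an existing particle is a serious competitor.

Tracing the treated tubes would help, but overlap with an absorbance shoulder wouldn't prove binding. We need to ask whether the peak depends on RNA. I'd split each lysate and run mock-treated and RNase-digested halves, following A260 in both to confirm that material in that region really is destroyed. An independent protein complex should stay put, whereas enzyme on a precursor should shift or disappear from those fractions.

So no, I wouldn't adopt the scheme, and I'm confident of that even though precursor binding is only a possibility. Run the cultures as planned, but score the midway peak as unassigned unless it survives the digestion.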